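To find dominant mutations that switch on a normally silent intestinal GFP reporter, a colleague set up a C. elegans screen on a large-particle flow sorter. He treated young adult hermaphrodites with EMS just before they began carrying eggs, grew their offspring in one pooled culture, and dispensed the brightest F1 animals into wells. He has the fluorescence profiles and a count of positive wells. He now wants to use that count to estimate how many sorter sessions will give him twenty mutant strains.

The well count will probably overstate his yield badly, because the parents were too old. The sorter measures an animal's intestine, whereas a strain comes from its germline. A guanine ethylated by EMS need not mispair at the next replication, and the mutation may become fixed several divisions later. When adults are treated, those divisions can fall within the F1 embryo, producing a bright worm with no mutation to pass on. Treating young larvae allows fixation in the parent's growing germline.

He should rerun the screen as follows.

1. Hatch bleached eggs overnight without food, then feed the arrested L1s so that they develop together.
2. Apply EMS at L2. This is the change that matters most. At 20°C, normally growing worms reach this stage about 16–24 hours after feeding and are roughly a third of adult length. If the strain is slow, time the first molt by its pause in pumping and movement. L1 to L3 will do. A pale vulval crescent marks an L4, which is later than ideal, and even eggless adults should be avoided.
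3. Split the parents among many plates and sort each separately, several times across the brood. Keep several bright animals per positive plate to allow for sterility, but credit each plate with only one independent line. Delayed fixation usually limits jackpots to a few siblings.
4. Examine every candidate's F2. A heterozygote gives about three-quarters bright progeny, an occasional homozygote gives all bright progeny, and a candidate giving none was probably mosaic or a sorting error.
5. Calculate the transmitting fraction as candidates with bright F2 divided by fertile candidates. If it is low, treat earlier. Budget sessions from independent heritable lines per treated parent.

The evidence for this advice is limited, and mosaicism is inferred from failed transmission. The cost of using adults is clear, but that of L4s is less so, and he can compare stages using step 5. His recessive F2 screens can still start from L4s.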